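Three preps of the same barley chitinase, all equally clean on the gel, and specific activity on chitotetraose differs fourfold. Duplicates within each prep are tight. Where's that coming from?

Most likely the preps contain different fractions of properly folded enzyme. Barley chitinases have disulfides that often form incorrectly, particularly in E. coli, and misfolded protein looks identical on a reducing gel. Next I'd suspect the protein measurement, since imidazole and nucleic acids inflate A280. Third is the assay, through day-to-day drift or substrate depletion. Tight duplicates exclude none of these.

To separate them, spin all three hard, desalt into the same buffer and remeasure protein. Assay them together at three dilutions with one substrate stock, keeping conversion below about 15%, and run equal loads on a gel with and without reductant.

If the gap closes, it was concentration, buffer carryover, precipitate or the assay, and making that routine standard should fix it. If it persists, with smears or oligomers in the weak preps' nonreduced lanes, it's folding. Isolate the monomer by size exclusion or, for bacterial expression, try SHuffle cells at 16 to 20 °C. If activity instead falls with age or thaw count, freeze single-use aliquots in 10% glycerol.

Should nothing show up, mix the best and worst preps: less than additive activity suggests an inhibitor, while additive activity points back to inactive protein. Keep aliquots of the best prep as a reference for every future assay.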